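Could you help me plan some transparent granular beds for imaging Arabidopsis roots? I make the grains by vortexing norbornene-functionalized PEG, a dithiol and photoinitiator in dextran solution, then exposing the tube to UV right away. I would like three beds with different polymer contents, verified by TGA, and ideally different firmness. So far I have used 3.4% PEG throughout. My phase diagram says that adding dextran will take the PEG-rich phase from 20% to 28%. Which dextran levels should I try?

Change the PEG first. Extra dextran concentrates the PEG-rich phase at equilibrium, but your grains set just after vigorous agitation, which seems to partly erase the difference between phases. At a constant 3.4%, expect much the same polymer content in every bed.

1. Prepare mixtures at 2.3, 3.4 and 5.1% overall PEG. Keep the range this broad, because the pellets will differ by a smaller factor than the recipes.

2. Select dextran levels that put each safely inside the two-phase region, with more dextran-rich than PEG-rich phase. One tie-line will do for all three.

3. Make a fourth mixture at 3.4% on a distant tie-line. It should resemble the middle batch. Should it follow its endpoint instead, your mixing may be leaving the phases close to equilibrium.

4. Mix and cure one tube at a time, with the same brief gap. Tubes left queuing for the lamp can yield richer pellets, and after an hour you may recover hardly any.

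5. Wash the grains, swell them in water and centrifuge them identically. In the TGA, take the mass lost between about 350 and 425 °C over the initial wet mass. This describes the bed, pore water included, and underestimates the concentration within a grain.

6. Fit content = a + bP, where P is overall PEG, and read your recipes from within the fitted range.

7. For firmness, calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. Regress stiffness on P and VR, adding dextran variants at fixed P to distinguish them. Higher P usually stiffens, while higher VR tends to soften. Test recipes excluded from the fit, and use rheology on annealed beds because single grains vary greatly.

This guidance has a small evidence base, covering 2.2–5.3% PEG and around 22–39% dextran. Calibrate afresh beyond that, and do not assume it survives a switch to slow curing.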